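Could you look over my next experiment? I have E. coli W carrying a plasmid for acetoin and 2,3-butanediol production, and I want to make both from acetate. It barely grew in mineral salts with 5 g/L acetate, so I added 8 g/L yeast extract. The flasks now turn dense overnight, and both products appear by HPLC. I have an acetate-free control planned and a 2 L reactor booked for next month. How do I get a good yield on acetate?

Keep that control, but change the medium first. With so much yeast extract, cells can grow well and make nearly as much product without acetate as with it. Subtraction would reveal this, but you would still have almost no conversion.

1. Replace the extract with 0.88 g/L aspartate (1.15 g/L monosodium salt monohydrate) in well-buffered mineral medium containing trace metals and 5 g/L acetate. Asparagine also works, whereas glutamate and succinate are poor substitutes.

2. Add vitamins, in mg/L: thiamine 4.5, nicotinic acid 7.5, pantothenate 6.8, pyridoxine 1.75, riboflavin 0.53, biotin 0.075 and folate 0.05. Omitting them may cost little in flasks yet halve reactor yield.

3. Compare your host with a derivative lacking ldhA and adhE, which is the preferred starting strain even in aerobic culture.

4. Passage twice in production medium, harvest during exponential growth, wash, and inoculate at OD600 0.5. Grow at 30°C.

5. Try 0, 0.44, 0.88 and 1.76 g/L aspartate, each with and without acetate. Keep the smallest dose that preserves net production, bearing in mind that too little can nearly stop growth.

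6. Sum acetoin and butanediol as diols, because their ratio shifts. Calculate net yield as (diols with acetate − diols without) / acetate consumed.

7. Confirm that doubling aspartate raises only the background, and that production continues after aspartate is gone.

8. In the reactor, hold pH near 7 and pulse acetate alone back to 4 g/L. Aspartate is needed only at the start. Avoid substrate-limited continuous feeding.

Expect roughly 0.25 g/L net diols and 0.05 g/g in flasks, or 0.07–0.09 g/g in the reactor, against a ceiling of about 0.37 g/g. These expectations rest on little replication and no isotope tracing. Aspartate's mechanism is unknown and some strains grow without it, so let your own titration decide.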